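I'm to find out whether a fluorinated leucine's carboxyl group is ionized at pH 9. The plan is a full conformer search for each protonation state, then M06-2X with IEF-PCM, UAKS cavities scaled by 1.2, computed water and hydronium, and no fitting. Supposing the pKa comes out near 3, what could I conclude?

Most people would ask about a missed conformer, but the search covers that for both states.

I'm more interested in taking an absolute number from a model that draws a wall around an electron cloud. Some density always lies beyond the wall, more for some charge states than others, so errors in handling it needn't cancel. That is probably why this setup can put amino acid pKa values about two units high. For an accurate unfitted value, I'd use D-PCM with escaped-charge compensation and a moderate basis.

To mislead me here, though, the error would have to carry the answer across pH 9. If 3 is an overestimate, the true value is further below 9 still, and ordinary carboxyl scatter comes nowhere near six units. I'll run IEF-PCM as planned and, given that result, report the group as essentially fully ionized.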